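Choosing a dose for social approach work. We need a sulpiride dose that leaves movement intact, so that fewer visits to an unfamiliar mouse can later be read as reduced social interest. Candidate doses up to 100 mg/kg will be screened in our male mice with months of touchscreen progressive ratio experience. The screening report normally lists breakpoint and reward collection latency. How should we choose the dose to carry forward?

1. Add activity to the screen. In well-trained males, sulpiride at 100 mg/kg intraperitoneally, 20 minutes before this task, lowers beam-break rates by roughly 30% without clearly changing breakpoint, collection latency or post-reinforcement pause. The usual report could therefore pass a dose whose effect on movement later looks like social withdrawal.
2. Test vehicle and each dose at the delay intended for the social experiment. Other regimens can lower breakpoint and activity together, so a verdict belongs to one dose and delay.
3. Record front and rear beam breaks during the task, and divide each count by session minutes. Raw totals also depend on session length.
4. For each mouse, calculate 100 × (drug − vehicle)/vehicle for each rate, breakpoint and each latency. Keep these separate, since they can disagree. Slowing lowers rates and lengthens latencies.
5. Compare the mean changes and their confidence intervals with the largest change you could tolerate. A nonsignificant result can still allow substantial slowing.
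6. Reject doses that clearly reduce activity, however steady the breakpoint. Carry forward a dose whose intervals exclude meaningful slowing, and record activity in the social arena too.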